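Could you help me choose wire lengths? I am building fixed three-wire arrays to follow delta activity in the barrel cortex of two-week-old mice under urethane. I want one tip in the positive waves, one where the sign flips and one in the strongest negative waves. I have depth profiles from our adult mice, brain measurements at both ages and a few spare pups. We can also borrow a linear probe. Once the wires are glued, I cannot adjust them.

Most people would shrink the adult depths in proportion to brain size, but that may move your tips the wrong way. In urethane-anaesthetised rat hindlimb cortex, adult delta reverses near 400 µm and is most negative in layer V. At days 14–16 it reverses gradually at about 750–900 µm, in layers IV–V, and is most negative in VI. The layers already have roughly adult thickness, but the middle-layer currents that raise the reversal are immature.

Those figures have thin support and cannot be assumed for mice, so map your spare pups before gluing anything.

1. Span the cortex with the probe, using a neck wire as reference.
2. Align contacts to the pia and calculate mean squared voltage at 0.5–3 Hz.
3. Find the trough, which may be broad, and check that simultaneous waves have opposite signs across it.
4. Cut the middle wire for the median trough depth, noting the spread. Put the others where your pups show clear positive and strongest negative waves.
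5. Confirm layers from marked tracks, dividing depths by √(processed section area/original area).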